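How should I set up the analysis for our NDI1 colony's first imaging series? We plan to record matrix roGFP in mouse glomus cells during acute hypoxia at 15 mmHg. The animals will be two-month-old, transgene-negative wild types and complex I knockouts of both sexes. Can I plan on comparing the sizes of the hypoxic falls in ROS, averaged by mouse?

Best answer: You are fixing an expected direction in a project involving a bypass enzyme, and such enzymes can add a source of signal on whichever side of the membrane they face. NDI1 makes matrix ROS rise in hypoxic glomus cells, probably through electron leakage, and it does so even on a wild-type background.

For that to happen, though, the cells must contain NDI1, and your animals don't carry the gene. Under the acute conditions you describe, matrix ROS falls in both plain wild types and plain knockouts.

Go ahead with your analysis. Subtract background, calculate F400/F484, and take the value before reoxygenation minus baseline for each cell. Expect negative values in both groups, average them within each mouse, and compare genotypes using those averages.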